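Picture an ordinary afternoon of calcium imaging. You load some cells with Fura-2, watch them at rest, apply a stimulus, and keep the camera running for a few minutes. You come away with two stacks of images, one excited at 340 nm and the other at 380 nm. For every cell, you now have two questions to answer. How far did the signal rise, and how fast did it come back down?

Before measuring anything, fit the trend in the resting ratio and carry it forward through the recording. Use the background-subtracted 340/380 ratio averaged across the cells, and fit D(t) = a·exp(−bt) to pre-stimulus frames alone, with b free to take either sign.

Why isn't subtracting one resting value enough? The two signals need not fade at the same pace, so the ratio itself can slide. You would read a downward slide as quick recovery and an upward one as sluggish recovery. And why not use the end of the trace too? Calcium is often still high there, and you would throw away part of the response.

Next, rescale each cell's ratio by D(0)/D(t), and only then subtract its resting average. The peak, A, at time tp answers our first question. Fitting A·exp[−(t − tp)/τ] to the decline gives τ, which answers the second.

Cells that never responded should now look flat from beginning to end. Remember that this takes a long, quiet baseline, and that drift far smaller than your smallest response can be left alone.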